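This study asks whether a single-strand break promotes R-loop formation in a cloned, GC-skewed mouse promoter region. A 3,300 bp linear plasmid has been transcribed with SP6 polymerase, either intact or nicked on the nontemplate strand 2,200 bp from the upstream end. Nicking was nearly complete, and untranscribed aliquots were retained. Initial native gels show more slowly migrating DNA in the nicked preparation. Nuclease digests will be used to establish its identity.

Rationale. We will not require RNase H to abolish S1 sensitivity. The nicked strand may fold back on itself, so that RNA removal exposes the template and increases breakage. We will record its predicted folding without applying a threshold.

Comparisons. All four DNA preparations will receive buffer, S1, RNase H, or both enzymes at once. The S1 dose will be fixed beforehand to leave nicked, untranscribed DNA almost uncut.

Primary outcome. We will score a discrete 2,200 bp product and a smear at total length minus nick position minus hybrid extent, or about 900–1,000 bp for hybrids of 100–200 nucleotides. These will support nick-initiated R-loops if they are prominent only in the nicked, transcribed double digest. Abundant full-length DNA is expected.

Interpretation. RNase H activity will be judged by loss of the S9.6 supershift, because DNA structures can outlast the hybrid. Absent cleavage will not exclude R-loops, since intact strands and weakly folded flaps can reanneal. The expected pattern rests on one region studied in vitro, so conclusions will be qualitative and will not extend to cells.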